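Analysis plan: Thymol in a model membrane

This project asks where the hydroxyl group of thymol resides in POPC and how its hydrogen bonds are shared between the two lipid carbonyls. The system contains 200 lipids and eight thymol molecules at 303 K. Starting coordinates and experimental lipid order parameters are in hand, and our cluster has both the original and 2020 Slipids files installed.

The original release will be our provisional choice. Although the newer one describes headgroups and glycerol better, it merges the depths of the carbonyls we need to distinguish. Neither area per lipid nor overall order error exposes this, so selection will proceed as follows.

1. We will simulate thymol-free POPC with each release, using identical settings with Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs.

2. We will plot each ester's density and require sn-1 to lie nearer the bilayer center, by more than the block-averaged uncertainty.

3. We will obtain each hydrogen's order parameter, S = ⟨3cos²θ − 1⟩/2, from its C–H angle θ to the normal. Mean absolute deviations from NMR will be reported separately for each chain and for headgroup plus glycerol. Splitting above 0.02 at sn-1 C2 or C3 will count against a release.

The ester and chain tests will decide. Both releases are imperfect at the top of sn-2, and their ranking has little support beyond pure POPC at 300 K. We will therefore repeat the hydrogen-bond calculation with the other release.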